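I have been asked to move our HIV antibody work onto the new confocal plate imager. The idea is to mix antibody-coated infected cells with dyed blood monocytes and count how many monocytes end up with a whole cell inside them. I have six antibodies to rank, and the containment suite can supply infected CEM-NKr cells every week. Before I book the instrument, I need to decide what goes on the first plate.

Whatever the detector, a monocyte has to wrap around its target. CEM-NKr cells can give no measurable uptake even when well infected, probably because they are bigger than monocytes, so all six antibodies could look inactive. I will request infected primary CD4+ T cells, which are smaller; 10–40% p24-positive is enough. I will score the percentage of monocytes enclosing a p24-positive cell and subtract the irrelevant-antibody value. The size explanation is unproven and labs' results differ, so my first plate will compare both targets using a known active antibody.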